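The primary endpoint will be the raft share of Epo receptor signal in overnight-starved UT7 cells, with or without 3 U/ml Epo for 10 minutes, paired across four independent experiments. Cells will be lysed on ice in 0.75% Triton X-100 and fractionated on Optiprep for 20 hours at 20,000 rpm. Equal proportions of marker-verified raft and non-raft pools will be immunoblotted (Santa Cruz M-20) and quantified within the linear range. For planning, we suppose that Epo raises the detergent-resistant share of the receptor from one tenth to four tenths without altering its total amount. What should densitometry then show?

Of 100 units of receptor, the raft and non-raft pools should contain 10 and 90 before stimulation, and 40 and 60 afterwards. Loading equal proportions preserves those shares, and the ninefold span is manageable within a verified linear range.

Incomplete separation could compress the difference. However, 20,000 rpm gives roughly 50,000 g in a typical swinging rotor, so 20 hours matches about five hours at 200,000 g, which is adequate for flotation. Triton at 0.75% is roughly 12 mM, some fifty times its critical micelle concentration, and should be ample for an ordinary pellet. The markers check both points.

Antibody specificity also matters, because polyclonal Epo receptor antibodies can recognize unrelated proteins. An equally strong, comigrating non-raft contaminant would halve both shares. UT7 cells are comparatively rich in receptor, though, and bands of other sizes can be excluded, so this should not dominate when the receptor band near 60–66 kDa is quantified together with its slightly slower activated forms.

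Densitometry should therefore show the raft share, calculated as raft divided by raft plus non-raft, rising from about 10% to about 40%. The raft band should strengthen about fourfold, the non-raft band should fall by about one third, and their sum should stay constant.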